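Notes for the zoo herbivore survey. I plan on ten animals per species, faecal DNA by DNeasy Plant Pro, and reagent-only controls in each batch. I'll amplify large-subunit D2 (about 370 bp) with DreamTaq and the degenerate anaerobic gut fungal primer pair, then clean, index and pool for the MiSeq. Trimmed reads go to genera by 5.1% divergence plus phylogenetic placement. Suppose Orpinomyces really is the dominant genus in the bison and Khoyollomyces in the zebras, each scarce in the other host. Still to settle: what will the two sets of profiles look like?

The profiles should separate clearly by host. Orpinomyces will take the largest share of reads in the bison and Khoyollomyces in the zebras, with each a minor component or undetected in the other species. Individuals will vary in their exact percentages and minor genera, but the ten bison and ten zebras should form two distinct groups on an abundance-based ordination.

Could the primers or the MiSeq favour certain fungi enough to distort this? Some bias is likely, but the primers are degenerate and target conserved sequence flanking D2 across this group. The amplicons are similar in length, leaving little room for size preference, and 2 × 250 or 2 × 300 reads will cover 370 bp with ample overlap. Both hosts' samples also go through the same method, so a genus that amplifies well does so in both. That could shift percentages or reorder genera of similar abundance, but it would not create opposite patterns in the two hosts. Hiding either dominant genus would take a severe amplification failure, which there is no reason to expect from primers designed for these fungi.

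The two genera are distinct enough in D2 for the divergence threshold and phylogenetic placement to tell them apart, and the reagent controls should yield few or no gut fungal reads. I'll keep the protocol as planned and report relative read abundance per animal, grouped by host.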